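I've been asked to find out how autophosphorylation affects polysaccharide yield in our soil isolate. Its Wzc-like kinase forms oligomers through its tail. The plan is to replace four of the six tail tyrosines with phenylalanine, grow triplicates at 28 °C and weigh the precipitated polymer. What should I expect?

I'd be editing a phosphorylation site that doubles as a joint. Shared parts tend to fail in both roles, with one taking all the blame. The S94A mutation in the regulator YAP does this: meant to detach one partner, it loosens a second too.

My second casualty could be subunit contact. Yield may well drop, and I'd be tempted to say that production needs phosphate. But phenylalanine can act like a phosphorylated tail, probably because both break the hydroxyl's contact. A truly unphosphorylated kinase might even give more, though that varies between organisms.

So I'll leave the tail alone, and make a Walker A lysine-to-alanine mutant, a phosphatase deletion and the double. If yield rises in the first and falls in the second, phosphorylation inhibits. The double should match the first.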